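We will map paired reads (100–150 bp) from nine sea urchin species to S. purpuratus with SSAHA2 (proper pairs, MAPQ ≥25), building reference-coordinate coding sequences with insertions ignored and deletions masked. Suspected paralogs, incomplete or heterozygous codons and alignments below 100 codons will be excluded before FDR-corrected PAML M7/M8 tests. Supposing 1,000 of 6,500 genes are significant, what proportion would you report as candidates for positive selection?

Let's follow a codon from its read to the final count. First, the read has to map. Highly divergent reads may fail our pairing or quality filters, so we preferentially leave behind fast-evolving sequence. That mostly costs us detections and limits which genes our percentage describes.

Next, the codon must land in the right place. Near an indel or exon boundary, misplaced bases could resemble a cluster of amino acid changes, which M8 would happily fit as selection. However, reference coordinates preserve the reading frame, insertions are dropped, and deleted or incomplete codons are removed. Conflicting read placements often appear heterozygous and are removed too. Some consistently misaligned flanks will survive, but reducing our answer even to 10% would require about 350 genes to owe their significance to them. That seems unlikely after these filters, although an individual hit driven by sites beside a gap deserves inspection.

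Reads could also arrive from another gene copy. Mapping quality, paralog exclusion and removal of heterozygous codons all work against this, so we expect only a small residue.

Finally, the surviving codons enter a test for a class of sites with dN/dS above one. We have already corrected for multiple testing, and a 5% FDR, if that is our threshold, nominally allows roughly 50 false discoveries.

We would report 1,000 of 6,500, or about 15.4% of the genes tested, as candidates for positive selection at some sites. That figure applies to the filtered, mappable gene set.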